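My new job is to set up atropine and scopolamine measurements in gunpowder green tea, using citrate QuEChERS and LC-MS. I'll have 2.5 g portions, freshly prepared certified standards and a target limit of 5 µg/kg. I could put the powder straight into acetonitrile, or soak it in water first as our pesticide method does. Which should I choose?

Degraded standards are the usual worry with these esters, but mine will be fresh.

What separates the options is that one creates an extra liquid destined for the waste bottle. Any target that prefers that liquid goes with it. I remember that rinsing salt out of soil minerals also removes organic carbon, so a sensible-looking preparation lowers the quantity being measured.

My soak would become that rinse once the salts split the phases. Both alkaloids are protonated around pH 5 and would probably stay partly in the water. I could lose the sensitivity I need and overlook contaminated tea.

For spiked tea, hydration does give markedly smaller peaks, even with prolonged shaking, though the evidence is modest. I'll take the dry route: 20 mL of acetonitrile, one minute of vortexing, 30 minutes of shaking, then 1.6 g of salts. I'll also run soaked, spiked portions with the same acetonitrile volume, and switch only if their raw peak areas make the case.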